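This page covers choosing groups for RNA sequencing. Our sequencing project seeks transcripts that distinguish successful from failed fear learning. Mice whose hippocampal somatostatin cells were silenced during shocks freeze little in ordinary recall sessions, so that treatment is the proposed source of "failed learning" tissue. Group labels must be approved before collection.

1. Repeat the silencing in a separate behavioral cohort first, because it can expose memories that ordinary recall misses.
2. Use both training and novel contexts, counterbalanced and shock-free. Somatostatin silencing can work in novel contexts, but other manipulations may not.
3. Record two minutes unlit, three at training illumination, and two unlit, to capture onset and reversal.
4. Compare lit-minus-baseline freezing with fluorophore and shocked-without-light controls to exclude direct effects.
5. Reject the label if a reversible, pairing-dependent rise appears anywhere, since those mice learned. Published outcomes vary, so verify this locally.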